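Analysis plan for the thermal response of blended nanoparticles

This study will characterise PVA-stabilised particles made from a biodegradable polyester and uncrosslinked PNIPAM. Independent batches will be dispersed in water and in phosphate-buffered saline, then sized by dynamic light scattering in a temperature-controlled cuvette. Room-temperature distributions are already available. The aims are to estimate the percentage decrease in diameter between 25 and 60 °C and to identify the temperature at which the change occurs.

The primary outcome, 100 × (1 − hot diameter/cold diameter), will come from direct jumps at about 10 °C/min or faster. Heating rate through the transition governs the hot size of these particles, and holding in water does not cancel its effect. A slow staircase could therefore miss almost the entire decrease.

At fixed concentration, we will average five readings at 25 °C and five after about 30 seconds at 60 °C. Recovery will be assessed over three to five cycles.

The transition will be located separately, using 1 °C increments from 30 to 36 °C, followed by 38, 40 and 60 °C. Endpoints from the two programmes will not be pooled. If they differ, we will run continuous ramps from 0.1 °C/min upwards, each starting at 25 °C, and fit hot diameter against log₁₀(rate).

Buffered samples will be read promptly against water controls, because salt can keep hot PNIPAM aggregating for hours and its effect on these blends is not established. Every result will state the achieved rate, distribution weighting, medium and time since heating.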